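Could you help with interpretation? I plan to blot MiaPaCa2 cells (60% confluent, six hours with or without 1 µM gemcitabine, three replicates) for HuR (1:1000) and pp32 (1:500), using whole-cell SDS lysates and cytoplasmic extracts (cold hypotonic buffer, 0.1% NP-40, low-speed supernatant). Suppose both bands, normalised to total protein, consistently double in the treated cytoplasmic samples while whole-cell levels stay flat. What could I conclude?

The obvious reading is that gemcitabine shifts HuR and pp32 towards the cytoplasm without changing how much of either the cell contains.

What could undo that is leakage from nuclei during extraction. Both proteins are mainly nuclear, so a modest leak could supply a good part of a cytoplasmic band. However, both groups go through the same buffer, detergent and spin, starting with the same total amount of each protein. A shared leak adds background to both and tends to shrink the fold change. To create a doubling, treated nuclei would have to be consistently leakier, most plausibly because the cells were dying or more of them were in mitosis. Six hours of 1 µM gemcitabine mainly stalls DNA replication in these cells. Substantial apoptosis generally takes a day or more, and the arrest reduces entry into mitosis. Neither route is likely here, and reprobing for lamin and tubulin would document the quality of the fractions for a figure.

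The redistribution reading holds. You could conclude that gemcitabine roughly doubles the HuR and pp32 recovered in the cytoplasmic fraction within six hours, with no detectable change in overall abundance. Most of each protein may still be nuclear, since a rise from, say, 10% to 20% cytoplasmic would give exactly your result.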